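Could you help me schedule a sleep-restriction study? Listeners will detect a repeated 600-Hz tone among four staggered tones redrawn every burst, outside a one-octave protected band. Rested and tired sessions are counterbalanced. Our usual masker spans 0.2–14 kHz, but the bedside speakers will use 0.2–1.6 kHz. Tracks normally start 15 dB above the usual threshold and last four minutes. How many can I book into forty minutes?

Practice is the customary worry with repeated sessions, but your counterbalancing keeps it from favouring either state.

Your timetable, though, assumes that a task stays about as hard when its distractors are gathered closer to the target. Where performance rests on telling the two apart, that can cost much more than the added energy suggests, probably because the target stops standing out. Here all four tones will fall in its neighbourhood. Many tracks would begin below threshold and run long or abort, and the failures could be blamed on tiredness.

Confining this masker to three octaves around the signal can raise thresholds by roughly 20 dB with the protected band intact, although density predicts about 4 dB. Provisionally raise both your starting level and your upper limit by 20 dB, within safe exposure. In a rested pilot, measure quiet thresholds, then a reference with the same tone count, level and timing, but with tones within a third of an octave of 600 Hz. That is your first estimate of the bedside threshold. Start comfortably above it, time some bedside tracks, and book from those durations.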